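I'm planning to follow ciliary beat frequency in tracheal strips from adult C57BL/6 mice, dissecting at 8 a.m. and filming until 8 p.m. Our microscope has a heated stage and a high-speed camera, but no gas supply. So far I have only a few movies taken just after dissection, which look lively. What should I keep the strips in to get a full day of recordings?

Dissect, hold and film in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. This sustains beating for twelve hours without added calcium, magnesium, buffer or CO₂. Ordinary saline won't last, because the tissue needs potassium, and even with potassium the beat slows over several hours unless you supply glucose.

Don't expect a flat baseline. With glucose, frequency climbs by roughly a third, so compare any treatment with untreated strips from the same mouse at the same hour. Evidence for the recipe is limited, so rehearse one full day first.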